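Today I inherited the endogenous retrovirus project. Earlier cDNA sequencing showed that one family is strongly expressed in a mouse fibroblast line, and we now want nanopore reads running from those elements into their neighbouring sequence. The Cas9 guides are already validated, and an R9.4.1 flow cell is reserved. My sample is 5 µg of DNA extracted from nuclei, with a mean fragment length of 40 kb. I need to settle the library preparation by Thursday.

Most people would start with the standard recipe of dephosphorylating, cutting, tailing and ligating. Before I copy it out, I should ask whether phosphatase can keep this background quiet.

It falls short with amplified cDNA. Short molecules supply a great many ends, whose 3′ hydroxyls survive phosphatase and seem to pick up adapters that then occupy pores without giving reads. Such material needs blocking with terminal transferase and ddGTP.

My tube, however, holds 40 kb genomic DNA. Picomoles of ends are roughly 3 × micrograms ÷ mean kilobases, so I have 3 × 5 ÷ 40, or about 0.4 pmol. The same mass of 1.5 kb cDNA would have 10 pmol. The earlier expression work only chose the target, and none of that cDNA enters this library. The standard recipe is right, and I will use it without blocking.

1. I will handle the DNA with wide-bore tips and avoid vortexing, since each break makes new ends.
2. I will treat it with heat-labile phosphatase at 37 °C for 30 minutes, then inactivate at 80 °C for five minutes.
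3. Meanwhile, I will assemble Cas9 with the guides, checking that their PAM sides face the flanks I want. Cas9 stays bound after cutting, so most reads will run that way.
4. I will add the complexes to the cooled DNA with dATP and Taq polymerase, cut at 37 °C for 15 minutes, and tail at 72 °C for five minutes.
5. I will ligate adapters, clean up with beads and Long Fragment Buffer as the kit directs, and allow time for the long molecules to elute.
6. I will load the flow cell, watch the pore states for half an hour, and confirm that reads begin at the cut sites.

Plenty of empty pores would be unsurprising, because only a small share of the DNA should carry adapters.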